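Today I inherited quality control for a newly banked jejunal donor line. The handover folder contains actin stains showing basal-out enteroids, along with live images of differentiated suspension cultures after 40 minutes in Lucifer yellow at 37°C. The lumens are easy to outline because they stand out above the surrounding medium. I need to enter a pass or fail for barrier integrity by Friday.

Those lumens are brighter than the bath, which passive leakage cannot explain. Apical transport, probably by BCRP, may be filling sealed compartments, so I shouldn't fail them for brightness. I'll load fresh samples for around half an hour (100 µM, 37°C), then watch whether lumen/bath intensity stays near its post-loading value for 90 minutes with calcium present. Passing also requires that ratio to sink toward one after 30 minutes of EDTA in excess over divalent cations. With sparse, conflicting reports elsewhere, I'll confirm this behavior on another passage before signing.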